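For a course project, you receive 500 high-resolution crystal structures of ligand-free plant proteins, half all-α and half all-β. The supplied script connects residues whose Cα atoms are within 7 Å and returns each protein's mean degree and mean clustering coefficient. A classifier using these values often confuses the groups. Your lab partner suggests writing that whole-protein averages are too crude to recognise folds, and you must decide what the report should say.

Question 1. Is your partner's conclusion justified?

No. You have shown overlap only at 7 Å, where helices and sheets both form many triangles.

Question 2. What should you try before replacing the averages?

Vary the cutoff from 5.0 to 8.5 Å, keeping chain neighbours and refitting each time. Select it on training proteins, then test on other families. Expect separation near 5.5 Å, probably because mainly helices retain triangles there.

Question 3. Why take small steps below 6 Å?

The window is easily missed. By 5.0 Å, clustering nearly vanishes in both groups.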